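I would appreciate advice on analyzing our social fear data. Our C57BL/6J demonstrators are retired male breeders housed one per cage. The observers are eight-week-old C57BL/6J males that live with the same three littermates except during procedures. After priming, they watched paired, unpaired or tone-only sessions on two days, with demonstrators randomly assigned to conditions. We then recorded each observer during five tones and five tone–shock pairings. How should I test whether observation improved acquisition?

Most people would start by comparing freezing across the three observer groups, and that is right here. Single housing becomes a concern when the observers themselves live alone before or between sessions, which can weaken their later conditioning. Your observers go home to their littermates. Only the demonstrators live alone, and that is true in every condition, so proceed with the standard analysis.

Score the recordings blind, calculating percent freezing as 100 times immobile seconds over scored seconds. With 30-second tones and two-second shocks, use 30 seconds for the tone-only trials and the first 28 for pairings. Average trials 1–6 for socially acquired fear, since all precede the first paired shock, and trials 7–10 for direct acquisition.

Fit the acquisition averages with observation condition as a fixed effect and observer cage as a random effect. The contrast between paired and tone-only groups estimates the boost. The contrast between paired and unpaired groups shows whether it exceeds the general effect of witnessing distress. Inspect the trial curves for a ceiling, and report both contrasts with confidence intervals.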